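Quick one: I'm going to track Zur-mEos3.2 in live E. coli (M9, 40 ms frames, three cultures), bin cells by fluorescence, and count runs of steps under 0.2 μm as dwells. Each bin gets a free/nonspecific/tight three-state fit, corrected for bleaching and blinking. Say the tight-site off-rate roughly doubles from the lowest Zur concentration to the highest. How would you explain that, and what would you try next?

A dwell ends when the molecule leaves or its fluorophore goes dark, and your fit separates those events while allowing for mobile molecules that take short steps by chance. Simple dissociation is first order, so its rate shouldn't depend on how much other Zur is around. A doubling suggests that other Zur molecules help the bound one leave.

I did wonder whether the fit could create the trend, since tight sites fill up and mobile molecules contribute more of the dwells in brighter cells. They would have to produce runs long enough to pass for tight binding, though. Taking rough diffusion coefficients of 5 μm²/s for free Zur and 0.5 μm²/s for nonspecifically bound Zur, the chances of a step under 0.2 μm in 40 ms are about 5% and 40%. Five in a row then happens essentially never for the first and about 1% of the time for the second. These molecules mostly add very short dwells, and fitting each bin separately allows for their growing share. A common error in the bleaching correction would shift all the rates together without creating a slope. With tight dwells lasting several frames, I wouldn't expect the model to manufacture a twofold change.

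My explanation would be facilitated dissociation. A bound Zur dimer briefly releases some of its DNA contacts, an incoming dimer takes hold of the exposed DNA, and the original leaves before it can reattach. That predicts an off-rate of approximately k₀ + k₁[free Zur].

Next, I'd hold the tagged protein low and titrate untagged Zur from an inducible promoter, which tests whether raising the concentration causes faster release. A DNA-binding mutant should fail to do so. Then I'd bind labeled, purified Zur to operator DNA and measure single-molecule dwells as unlabeled Zur is added, using a second color to look for direct replacement.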